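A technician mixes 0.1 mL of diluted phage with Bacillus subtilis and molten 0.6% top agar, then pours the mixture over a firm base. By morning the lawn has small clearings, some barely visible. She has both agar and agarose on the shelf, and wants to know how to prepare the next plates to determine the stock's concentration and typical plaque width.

A particle is counted only if repeated rounds of infection and spread clear a visible patch before the lawn matures. Let T be the true titer, V the milliliters plated, d the dilution and f the fraction of infectious particles producing visible plaques. The expected count is N = TVdf, so the calculated titer, N/(Vd), equals Tf.

Replication cannot remove f, which depends on the gel. Conventional 0.5–0.75% overlays can reduce it severalfold. Dilute agarose is a poor remedy, because it can give lower counts than equally dilute agar and plaques half as wide or less. Restricted movement is the likely cause, though that is inferred and the evidence is narrow.

Since T is constant for one stock, the ratio of titers between overlays estimates their ratio of f. She should therefore soften the gel until that ratio levels off at one.

She starts with 0.3% ordinary agar over a 1.5% base and compares 0.2% and 0.5%, in duplicate in three independent runs, with everything else constant. She then adopts the softest overlay on the plateau that sets reliably and separates plaques. The plateau marks her best recovery, without proving that f equals one.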